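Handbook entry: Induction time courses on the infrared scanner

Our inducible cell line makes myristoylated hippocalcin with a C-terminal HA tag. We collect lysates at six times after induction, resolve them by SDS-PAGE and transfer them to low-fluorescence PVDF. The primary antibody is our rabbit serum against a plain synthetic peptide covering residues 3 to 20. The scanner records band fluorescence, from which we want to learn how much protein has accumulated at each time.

The immunogen borders myristoylated Gly2. Expect weak or absent bands, because such sera can miss the modified protein even after denaturation.

1. Measure accumulation with anti-HA in the second channel, because its epitope is distant.
2. Probe dilutions of modified and unmodified standards, verified by intact mass, with both antibodies. Evidence for masking rests on one antiserum, so ours needs checking.
3. Compare serum-to-HA ratios within the linear range to cancel loading differences. A much lower ratio for the modified standard means our serum mainly reports unmyristoylated protein.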